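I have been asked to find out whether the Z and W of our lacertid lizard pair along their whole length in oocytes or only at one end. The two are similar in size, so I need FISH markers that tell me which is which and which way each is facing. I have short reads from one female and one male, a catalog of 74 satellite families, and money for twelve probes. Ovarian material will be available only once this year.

The natural first move is to order the twelve highest female/male ratios. But that ratio is (A_female + Z + W)/(A_male + 2Z), with A the autosomal amount. A large A hides a W block, and an autosomal cluster expanded in this female could top my list with megabases of excess. Equal amounts on different arms would score 1, yet those are exactly the landmarks I need.

So I will reserve at least six probes regardless of ratio: first families known from relatives' sex chromosomes, then those sharing a RepeatExplorer supercluster with rDNA, then clearly tandem families, both the most abundant and moderate ones (roughly 0.1–0.25% of the genome).

Up to six go to families with library-normalized ratios of at least 2, below 0.75, or no male reads, most abundant first. Rare female-biased families stay eligible because they may be W-exclusive.

The split is a judgment call. Before using any ovaries, I will score arm, position, site number and intensity on mitotic spreads from several lizards of each sex, orienting shared markers by two-color FISH.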